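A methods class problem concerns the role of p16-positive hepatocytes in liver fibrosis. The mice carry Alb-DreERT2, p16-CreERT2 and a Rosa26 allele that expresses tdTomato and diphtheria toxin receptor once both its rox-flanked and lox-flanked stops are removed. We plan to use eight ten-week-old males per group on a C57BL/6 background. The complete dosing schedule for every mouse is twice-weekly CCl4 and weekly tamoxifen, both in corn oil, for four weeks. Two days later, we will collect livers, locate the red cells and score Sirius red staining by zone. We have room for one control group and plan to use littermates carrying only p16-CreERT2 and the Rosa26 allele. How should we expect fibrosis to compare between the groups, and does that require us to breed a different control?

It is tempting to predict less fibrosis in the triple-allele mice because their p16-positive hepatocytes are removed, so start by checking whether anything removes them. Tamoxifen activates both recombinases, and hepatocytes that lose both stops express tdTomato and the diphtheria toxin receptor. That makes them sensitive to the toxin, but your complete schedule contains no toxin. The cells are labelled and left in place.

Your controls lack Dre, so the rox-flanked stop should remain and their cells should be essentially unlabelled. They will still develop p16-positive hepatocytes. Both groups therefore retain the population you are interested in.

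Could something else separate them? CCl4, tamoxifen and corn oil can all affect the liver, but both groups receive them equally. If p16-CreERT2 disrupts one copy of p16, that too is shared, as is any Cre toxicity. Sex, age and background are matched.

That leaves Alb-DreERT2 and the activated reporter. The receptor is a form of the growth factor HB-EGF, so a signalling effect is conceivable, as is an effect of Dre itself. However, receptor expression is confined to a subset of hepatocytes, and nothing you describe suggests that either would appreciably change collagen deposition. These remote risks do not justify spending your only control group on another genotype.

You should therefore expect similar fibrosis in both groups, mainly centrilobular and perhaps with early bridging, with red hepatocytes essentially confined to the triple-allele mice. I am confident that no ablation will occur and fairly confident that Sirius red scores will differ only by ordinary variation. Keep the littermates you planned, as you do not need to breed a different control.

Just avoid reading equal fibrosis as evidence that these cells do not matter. This design shows where they lie relative to the scars, and testing their role would be a separate experiment in which toxin removes them.

Does your control suffice only because toxin is absent? Consider how many barriers protect an ordinary hepatocyte. In the triple-allele mice, Alb-DreERT2 removes the rox-flanked stop across the lineage, leaving only the lox-flanked one, whereas your controls retain both. If that last stop leaked, toxin could injure many p16-negative hepatocytes in one group alone. The design cannot tell us whether it does leak, but an ablation study would need its control chosen afresh, most usefully mice with Alb-DreERT2 and the Rosa26 allele given the same tamoxifen and toxin.

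None of that applies to the schedule you describe, because a leaked receptor kills nothing without toxin. For this problem, go ahead with the p16-CreERT2 and Rosa26 littermates, and expect comparable pericentral scarring in the two groups.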